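At first glance I'd have assumed that a cortical neuron unlabelled from lower brain regions must project within the forebrain. But small tracer injections miss the earliest-born group, and assigning those cells by default can reverse the apparent birth order.

My mast cell reading has a similar shape. After electroporation, cells without plasmid keep secreting, diluting the gene's effect across the well. Both times, limited delivery passes for biology.

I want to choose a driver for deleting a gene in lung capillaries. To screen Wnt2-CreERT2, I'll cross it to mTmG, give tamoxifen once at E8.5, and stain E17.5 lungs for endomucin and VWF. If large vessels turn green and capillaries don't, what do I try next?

I'd be reading a blank as though the pulse had marked every eligible cell, when missed cells always shrink a population's apparent reach. Unrecombined progenitors are my untraced neurons, and like the plasmid-free cells they carry on working. I could discard the driver in the false belief that its lineage excludes capillaries.

I'll test another reporter first. Rosa26 reporters can recombine at rates more than tenfold apart, for no established reason, and with this driver the duller R26R-EYFP labels far more cells than mTmG, capillaries included. I'll cross to EYFP/mTmG mice, compare labelled fractions within several litters, and search thick anti-GFP-stained EYFP sections. Since one floxed allele can't vouch for another, I'll measure my gene's deletion separately, and use EYFP to judge which fates the lineage includes.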